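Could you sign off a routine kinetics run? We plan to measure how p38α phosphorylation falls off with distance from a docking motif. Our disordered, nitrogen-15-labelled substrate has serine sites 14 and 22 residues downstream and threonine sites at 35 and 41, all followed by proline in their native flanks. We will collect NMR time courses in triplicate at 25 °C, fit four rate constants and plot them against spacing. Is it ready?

The variable on your horizontal axis changes together with another property of the things being measured. Whenever near targets are of one chemical type and far targets of another, a preference for type can pass for an effect of distance, and replication won't separate them. Both your near sites are serines. If the kinase favours serine, you will get a convincing downward trend and overstate what spacing does.

JNK1 on c-JUN sets just this trap. Between about 13 and 43 residues downstream, its order is mostly determined by serine reacting faster than threonine and by the flanks, while distance adds little. Position counts mainly in that upstream sites are very slow. Other laboratories have mixed results, and the rule isn't universal, since position does govern ERK2 on Elk-1. For p38α it is a reason to check.

So add three constructs before you run. In one, exchange the near and far segments, flanks included. In another, move the docking motif five residues farther away without touching the sites. In the last, exchange only serines and threonines. Assign peaks with single alanine mutants, and fit every construct under the same conditions.

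If rates follow the segments and barely respond to the motif's move, sequence is in control, and the acceptor exchange should show how much is due to flanks. Report a distance dependence only where the same site, in the same flanks, changes rate when its spacing changes.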